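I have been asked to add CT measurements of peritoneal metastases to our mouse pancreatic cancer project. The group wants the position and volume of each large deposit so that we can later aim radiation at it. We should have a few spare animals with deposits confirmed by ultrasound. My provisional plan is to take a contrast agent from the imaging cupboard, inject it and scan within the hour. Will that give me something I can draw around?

Timing needs the most thought. Fenestra LC is sold for liver imaging, but it also builds up in primary pancreatic tumours in KPC mice. On SARRP cone-beam CT, those tumours are poorly defined after an hour and unevenly bright after a day. My provisional schedule could therefore show me vessels and little of the target. Nor would I count on extra projections without contrast, since they do not separate even the primary from nearby organs.

Uptake in primaries gives me a reason to try the agent in metastases, but I need to confirm it there before aiming a beam.

1. I will scan the spare animals before giving any contrast. Settings of 60 kV, 0.8 mA and 1440 projections on the SARRP deliver roughly 6 cGy per scan.
2. I will inject Fenestra LC into a tail vein, trying the supplier's dose first.
3. I will repeat the scan after 24 hours, with the same settings, and look for mottled enhancement where ultrasound placed each deposit.
4. I will trace the liver and spleen by their anatomy, because they brighten too and could be mistaken for disease.
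5. I will draw around each entire deposit. Dark patches within it stay inside the line, as selecting only bright voxels could leave tumour out.
6. After euthanasia, I will scan the excised deposits alongside liver, kidney and the tissue that surrounded them. Primaries range from kidney-like to liver-like brightness, so I will not demand a uniform signal.

My criterion for going ahead is enhancement that corresponds to the deposits and distinguishes them from their surroundings. For later sessions, I will look at what contrast remains before giving more, since primaries can stay detectable for at least six days.

I am booking the spare mice for a baseline scan and injection on Tuesday, with the second scan at the same hour on Wednesday.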